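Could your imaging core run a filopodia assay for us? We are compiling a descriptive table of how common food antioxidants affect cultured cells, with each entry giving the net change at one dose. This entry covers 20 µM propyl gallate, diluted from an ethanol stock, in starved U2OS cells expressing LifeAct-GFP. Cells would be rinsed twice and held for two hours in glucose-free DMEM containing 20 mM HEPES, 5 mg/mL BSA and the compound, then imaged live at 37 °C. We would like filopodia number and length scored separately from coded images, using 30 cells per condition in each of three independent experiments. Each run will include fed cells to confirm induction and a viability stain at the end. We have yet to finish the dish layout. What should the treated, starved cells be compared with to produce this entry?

The propyl gallate arrives with ethanol, so a treated dish receives two additions. Even a little ethanol could affect membranes or actin, and I would not assume that cells deprived of glucose are indifferent to it. Against starved cells given nothing, any solvent effect would be credited to the compound. Against the fed cells, the whole starvation response would be mixed in too, so those are useful only for confirming induction.

I also wonder what the compound does to the medium. Gallates can oxidize in DMEM and generate hydrogen peroxide, and cells without glucose may be less able to clear it. Some of a change in filopodia could arise that way. If you were claiming that antioxidant action caused the change, I would want a catalase condition. Your table reports the net result of adding one dose, however, and anything the compound generates in this medium belongs to that result. Likewise, BSA may bind some of it and lower the free concentration, but the entry remains valid for 20 µM added under your stated conditions.

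Then I think about whether the images could mislead us. Dying cells retract and leave fibres that resemble filopodia, but your viability stain should flag substantial toxicity. LifeAct-GFP can influence actin, and rinsing can disturb protrusions, yet both apply equally to all the starved dishes. Coding the images protects the scoring, and the three independent experiments will show how repeatable the change is.

That leaves the clock. Imaging 30 live cells takes a while, and if the treated dish always went second, it would have starved longer and might show more filopodia for that reason alone. This is easy to avoid in the layout by staggering the starts so that each dish reaches the microscope at two hours.

We can run this, and I am confident that the ordinary vehicle control is the right comparison. I would use starved cells from the same plating, rinsed twice and held for two hours in the same medium with the same final ethanol concentration but no propyl gallate. The entry would give the changes in filopodia number and length relative to that dish within each experiment.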